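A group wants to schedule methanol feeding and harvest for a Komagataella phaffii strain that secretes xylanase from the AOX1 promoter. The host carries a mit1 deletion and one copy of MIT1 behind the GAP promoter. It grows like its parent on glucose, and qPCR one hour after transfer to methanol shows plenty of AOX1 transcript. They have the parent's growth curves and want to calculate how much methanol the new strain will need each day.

Match the MIT1 dosage to the methanol-induced native level before calculating any feed. The reason follows from how these readings arise.

Methanol consumption depends on alcohol oxidase, which makes formaldehyde, and dihydroxyacetone synthase (DAS), which consumes it. Both depend on Mit1. Native MIT1 expression climbs sharply on methanol, whereas GAP-driven supply can fall. Glucose growth therefore tests nothing relevant, and the one-hour signal can reflect activator made before the transfer. Once that head start passes, expect one copy to give weaker AOX1 and DAS expression, slower growth and delayed formaldehyde clearance. A feed based on the parent would probably be too high.

Each link in that chain calls for a check:

1. Build strains with one, two and possibly three verified copies. As the control, complement the deletion under the native promoter.
2. Measure MIT1, AOX1, DAS and FLD1 transcripts before transfer and hourly for four hours. Normalize to ACT1, and calibrate every strain to the glucose-grown control.
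3. Compare transcripts after two to three hours in 0, 0.01, 0.1 and 1% methanol. Native AOX1 and DAS expression should peak near 0.1%.
4. Follow growth for several days, using a pilot to choose later sampling times for each strain.
5. Alongside growth, mix supernatant 1:1 with Nash reagent, incubate for 30 minutes at 30°C, and read at 410 nm against 0.04–0.2 mM formaldehyde standards, diluting as needed. A brief peak is normal, persistence suggests imbalance, and absence without growth suggests little oxidation.
6. Take the lowest dosage that matches control growth and clearance, checking that added copies do no harm.

Two copies may restore growth without restoring the response to methanol concentration, so keep the native promoter if the feed must tune expression. The evidence covers only a few strains in batch culture, so base the schedule on your chosen strain's measured methanol consumption and xylanase output.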